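Virus-like particles stripped of their envelope protein can cling to lactobacilli more than intact ones do, probably through sugars acquired from the cells that made them. Use them as the blank when measuring how well engineered bacteria capture that protein, and you subtract too much. A blank can generate the very signal you are measuring.

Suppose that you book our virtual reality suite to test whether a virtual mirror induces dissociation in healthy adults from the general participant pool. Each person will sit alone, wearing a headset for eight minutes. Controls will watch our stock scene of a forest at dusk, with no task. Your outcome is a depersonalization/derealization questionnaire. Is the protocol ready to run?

Your zero is defined by something that participants undergo, and whatever response it provokes gets deducted from your result. The forest stands where the stripped particles stood. If it detaches people, you will underestimate the virtual mirror and may discard a working induction.

On ordinary screens, passive nature viewing alone in a dim room does raise depersonalization and derealization in people with average or high trait dissociation. We suspect the same in headsets, but that needs checking. The bacterial background can be lowered with a competing sugar, whereas your best option is to change the activity.

Before booking the full study, pilot a control in which people read a neutral factual article in the headset, matching brightness and duration, and keep the forest as an extra arm. Collect trait scores on another day, and state ratings before and after. If our suspicion is right, detachment should rise with the forest and change little with the article. Rate absorption separately, because reading can raise that too.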